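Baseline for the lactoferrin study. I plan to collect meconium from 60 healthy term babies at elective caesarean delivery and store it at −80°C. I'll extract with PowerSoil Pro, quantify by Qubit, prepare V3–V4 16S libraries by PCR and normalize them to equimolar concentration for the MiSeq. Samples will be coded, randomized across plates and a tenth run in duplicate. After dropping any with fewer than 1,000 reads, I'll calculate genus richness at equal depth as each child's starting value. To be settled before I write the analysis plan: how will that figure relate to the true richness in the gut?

The figure will probably overstate true richness, perhaps greatly, and in many babies it may mostly count contaminants. It cannot serve as a starting value as planned.

Healthy term babies delivered by elective caesarean, before labour or membrane rupture, have few if any gut bacteria at birth. Could stray DNA from kits, PCR reagents and handling really compete with the sample? In ordinary stool it would be swamped, but here there is almost nothing to swamp it. PCR will amplify whatever is present, and background alone can yield dozens of genera. Meconium passed hours later may contain real early colonizers, but usually only a few kinds.

None of my current safeguards separates these sources. Qubit measures total DNA, including human DNA. Equimolar pooling gives nearly empty samples the same sequencing share as those with real bacteria. Contaminant libraries can easily exceed 1,000 reads, and equalizing depth leaves their genera in the count. Coding and randomization prevent contamination from lining up with study group but do not remove it, and duplicates can agree because they share reagents.

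I need to add collection blanks, extraction blanks and no-template PCR controls to every batch, and sequence them even if they show no band. A diluted mock community will show at what input the background takes over. I will measure bacterial load by 16S qPCR, with a spike-in to check for inhibition, and record the time from birth to collection.

The analysis plan should report richness only for samples with loads clearly above the blanks, after removing likely contaminants. The rest will be recorded as having no community detectable above background. If I need a richness baseline for every child, I should use a later stool collected before lactoferrin begins.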